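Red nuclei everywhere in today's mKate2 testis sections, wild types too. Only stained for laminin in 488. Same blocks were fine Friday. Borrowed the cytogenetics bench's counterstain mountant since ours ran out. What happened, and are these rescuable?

The borrowed mountant almost certainly contains propidium iodide, a red nuclear counterstain used in cytogenetics. It would label wild-type nuclei too, and it overlaps with mKate2. Check the label, or mount a spare wild-type section in plain mountant, where the nuclei should stay dark.

The laminin should be usable as it is through a green bandpass filter. If you also need mKate2, fresh sections in plain or DAPI-only mountant are the safest route. To rescue these slides:

1. Image the laminin first, in case the sections get damaged.
2. Remove any sealant and soak in PBS until the coverslips slide off.
3. Wash three times for 15 minutes in PBS with 0.1% Tween 20, rocking in the dark. Continue overnight at 4 °C if needed, since the dye leaves DNA slowly and often incompletely.
4. Remount in medium without propidium iodide and image a wild type at Friday's settings. Trust the red channel only if its nuclei are dark.

If the red persists and the sections are precious, detect mKate2 with an antibody validated against it and a 647 secondary, exciting at around 640 nm to avoid the propidium iodide. Collect the washes as dye waste, and keep that jar away from your fresh slides.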